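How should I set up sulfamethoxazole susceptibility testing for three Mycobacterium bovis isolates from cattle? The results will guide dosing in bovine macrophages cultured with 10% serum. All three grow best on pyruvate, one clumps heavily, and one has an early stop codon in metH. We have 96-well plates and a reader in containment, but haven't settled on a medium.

Whichever broth you pick will be standing in for the inside of a cell. When a substitute environment leaves out a natural cue, any drug effect that depends on that cue gets underestimated. Neuroscientists meet this with a peptide that detaches sodium channels from their anchor: it reduces current in sensitized neurons but not resting ones, probably because sensitization makes anchoring more important.

Your likely cue is vitamin B12, which standard 7H9 lacks and host cells seem to provide. The isolate with truncated metH could look much less susceptible in broth than in macrophages, leading you to abandon an active drug. For M. bovis this is a suspicion, drawn from its close relative.

In M. tuberculosis with defective MetH, B12 shuts down the backup methionine synthase MetE, trapping folate and sharply increasing sulfonamide susceptibility. To see whether yours follows suit, split your pyruvate-containing 7H9 three ways: no addition, 1 µM cyanocobalamin, and cyanocobalamin plus 1 mM L-methionine. Test every isolate and a MetH-intact reference over 0.03–64 µg/mL. Include drug-free wells throughout, since B12 alone may stall the mutant. If its MIC falls, titrate B12 until the value settles, and make your macrophage doses span both values.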